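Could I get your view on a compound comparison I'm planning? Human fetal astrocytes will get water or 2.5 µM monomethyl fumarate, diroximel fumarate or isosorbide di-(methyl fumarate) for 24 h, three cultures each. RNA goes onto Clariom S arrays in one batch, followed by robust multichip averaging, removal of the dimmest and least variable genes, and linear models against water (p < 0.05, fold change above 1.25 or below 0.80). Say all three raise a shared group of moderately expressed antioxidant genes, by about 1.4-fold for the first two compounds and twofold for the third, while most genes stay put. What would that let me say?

A fold change against water is trustworthy when measurement errors affect treated and control arrays alike. Background compresses ratios for dim genes, saturation compresses them for bright ones, and quantile normalization can mislead when much of the transcriptome moves in one direction. Here the responding genes are moderately expressed, most genes stay put, and each gene is compared with itself on the same probes in one batch. An artifact would have to raise antioxidant genes selectively by 40 to 100%, which is implausible. Any remaining compression would understate the induction while preserving its order.

The comparison between compounds contains a difference that does not cancel. Isosorbide di-(methyl fumarate) carries two methyl fumarate groups, whereas the other two each carry one, so 2.5 µM supplies up to twice as much reactive fumarate. That could plausibly explain the whole gap between 1.4-fold and twofold, although uptake and hydrolysis also differ. It limits the explanation for the larger response without undermining the response itself.

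The result would support saying that all three compounds induce a shared antioxidant program in these astrocytes, consistent with NRF2 activation, and that the isosorbide compound gives the largest response at 2.5 µM and 24 hours. That ranking should rest on a direct contrast between compounds in the linear model. Claiming greater activity per fumarate group would need a concentration series, including 1.25 µM of the isosorbide compound against 2.5 µM of the others.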